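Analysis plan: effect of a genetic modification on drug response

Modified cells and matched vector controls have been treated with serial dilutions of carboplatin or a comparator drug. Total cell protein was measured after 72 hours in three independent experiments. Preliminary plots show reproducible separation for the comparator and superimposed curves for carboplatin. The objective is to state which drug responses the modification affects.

The carboplatin conclusion will await parallel 72-hour and 120-hour exposures, repeated independently three times with lower doses added and untreated cells kept growing. Early staining may count slowly dying cells as survivors and obscure substantial resistance. Neither reproducibility nor the comparator's shift establishes that three days was sufficient. Since this masking has limited documentation, we will test for it directly by estimating IC50(modified)/IC50(control), with confidence intervals, at both durations. Interim reports will say only that no carboplatin difference was detected at 72 hours and that longer treatment remains untested.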